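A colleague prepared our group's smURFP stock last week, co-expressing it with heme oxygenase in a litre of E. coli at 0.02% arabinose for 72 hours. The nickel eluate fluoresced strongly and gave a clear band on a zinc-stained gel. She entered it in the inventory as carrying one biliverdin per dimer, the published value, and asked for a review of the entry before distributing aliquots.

Fluorescence and zinc staining report only chains that carry chromophore, so they cannot reveal how many are empty. The published ratio cannot supply that number either, because occupancy shifts with expression level. At her induction strength, expect only about a fifth of chains to be loaded, probably because protein synthesis outpaces biliverdin production. Her entry could be more than twofold too high.

She should run denaturing intact-protein LC-MS, sum across the elution of both forms, and deconvolute. Loaded (holo) chains weigh about 583 Da more than empty (apo) ones. Assuming similar ionization, f = holo/(apo + holo), and the inventory should read 2f chromophores per dimer.

The most useful change is to regrow at 0.002% arabinose, which can fill most sites, including both within a dimer. To approach saturation, she can incubate that new batch with a tenfold molar excess of biliverdin, repurify and remeasure. The expected proportions are thinly supported, so each batch should be labelled with its own measured value.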